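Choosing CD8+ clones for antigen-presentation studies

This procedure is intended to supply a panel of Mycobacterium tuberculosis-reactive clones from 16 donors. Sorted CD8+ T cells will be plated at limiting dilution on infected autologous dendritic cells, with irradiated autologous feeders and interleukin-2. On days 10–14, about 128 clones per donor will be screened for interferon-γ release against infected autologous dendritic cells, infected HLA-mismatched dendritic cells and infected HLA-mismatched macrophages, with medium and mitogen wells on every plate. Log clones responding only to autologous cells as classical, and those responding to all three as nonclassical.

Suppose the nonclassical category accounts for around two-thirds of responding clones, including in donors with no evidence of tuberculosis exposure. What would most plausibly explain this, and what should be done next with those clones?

Mismatched targets differ from the medium control in carrying foreign HLA as well as bacteria, so subtracting medium does not cancel alloreactivity. However, the clones were raised entirely on autologous cells, with no selection for foreign HLA recognition. Roughly a few percent, perhaps up to a tenth, might cross-react with a given mismatched donor. That could misclassify occasional clones, but falls far short of two-thirds.

The targets also supply self ligands and infection-induced cytokines that medium lacks. Autoreactivity or interleukin-12 and interleukin-18 could therefore produce some positives. Yet strong autoreactivity is uncommon, and the autologous-only clones show that infected targets do not trigger T cells indiscriminately. Cytokines more plausibly amplify receptor-driven responses than explain most of the panel.

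Recognition across donors points to a nearly invariant presenting molecule, while abundance in unexposed people points to cells that need no priming by tuberculosis. Mucosal-associated invariant T (MAIT) cells fit both conditions. They are common among blood CD8+ cells and recognise MR1 carrying riboflavin-pathway metabolites made by many microbes, including mycobacteria.

The nonclassical majority is most plausibly real and consists largely of MR1-restricted MAIT cells, so it does not imply hidden tuberculosis exposure. The clones should be expanded and retested on infected versus uninfected targets to remove occasional alloreactive or autoreactive ones. Restriction can then be assigned using anti-MR1 alongside isotype, pan-class I and CD1 blocking antibodies, with TRAV1-2, CD161 and MR1–5-OP-RU tetramer staining. Clones blocked by pan-class I antibody instead should be tested for HLA-E restriction.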